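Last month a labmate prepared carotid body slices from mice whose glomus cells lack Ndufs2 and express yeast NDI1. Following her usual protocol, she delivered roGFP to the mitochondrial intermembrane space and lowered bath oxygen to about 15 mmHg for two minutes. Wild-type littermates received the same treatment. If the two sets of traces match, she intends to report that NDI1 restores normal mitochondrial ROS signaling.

An intermembrane space trace reports oxidation without revealing its source, so matching traces cannot support her claim. NDI1 faces the matrix, where it converts the normal hypoxic drop in ROS into a rise, even with complex I intact. Escaping peroxide may then imitate the native signal, although that route is unproven.

She should repeat the recordings with matrix roGFP, adding knockout-only and wild-type-plus-NDI1 slices. For each cell, she should calculate background-subtracted F400/F484 during hypoxia minus its baseline value. Reversible positive changes restricted to NDI1 carriers would mean that the rescue has relocated the signal.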